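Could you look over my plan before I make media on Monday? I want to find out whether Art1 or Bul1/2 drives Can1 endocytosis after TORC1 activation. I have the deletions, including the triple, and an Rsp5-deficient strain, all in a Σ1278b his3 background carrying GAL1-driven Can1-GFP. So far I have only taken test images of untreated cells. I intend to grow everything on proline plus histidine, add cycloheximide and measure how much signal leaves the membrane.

Change the medium in two ways. First, replace proline with 10 mM ammonium sulfate, in minimal medium buffered to pH 6.1. Limited evidence indicates that on proline, cycloheximide clears Can1 even from the triple mutant, hiding the requirement you want to find. On ammonium, the drug still stimulates TORC1, and internalisation needs Bul1/2.

Second, restore HIS3 and supply no histidine, lysine or arginine. Histidine is a weak Can1 substrate and might recruit Art1 as arginine does.

After galactose induction, allow an hour in 3% glucose, then three hours with or without 50 µg/mL cycloheximide. Fit ellipses just outside and inside each cell's membrane, and divide mean rim intensity by mean interior intensity. Endocytosis lowers that ratio.

Blot for ubiquitin conjugates at 30 minutes, check for a rapamycin-sensitive Npr1 shift, and test Art1 separately with 5 mM arginine. Interpret vacuolar signal cautiously, since the drug may also impair recycling.

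Should proline be essential, make ammonium your stimulus and delete YPT6 so that Can1 stays inside.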